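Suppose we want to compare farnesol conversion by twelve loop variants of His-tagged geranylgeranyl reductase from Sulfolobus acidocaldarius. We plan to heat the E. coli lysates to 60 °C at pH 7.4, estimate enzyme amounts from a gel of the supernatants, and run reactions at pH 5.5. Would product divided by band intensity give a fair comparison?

Product per band equals activity per working enzyme multiplied by the fraction of that enzyme still working in the assay. A fair comparison needs that fraction to be similar throughout. The gel cannot establish this, because it precedes acidification, and heated preparations of this reductase largely precipitate at pH 5.5. That observation was made in passing and remains unexplained, but it means we cannot assume equal fractions. Unheated metal-affinity purification gives active enzyme that stays soluble there. We should therefore bind unheated lysates to cobalt resin, wash, elute with EDTA at pH 7.4, and then acidify.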